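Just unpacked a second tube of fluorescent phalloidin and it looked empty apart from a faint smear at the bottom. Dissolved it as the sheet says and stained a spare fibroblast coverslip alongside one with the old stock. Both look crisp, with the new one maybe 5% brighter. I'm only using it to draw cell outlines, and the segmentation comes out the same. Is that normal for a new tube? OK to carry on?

Yes, that's normal, and you're fine to carry on. A tube holds only micrograms of dried phalloidin conjugate, so a faint smear is all you'd expect to see. A 5% difference in brightness is well within the variation between two coverslips, and your matching segmentation is the check that matters for drawing outlines.

Keep the same dilution, staining time and imaging settings. There's no need to titrate it or repeat the comparison, and you can finish the old stock first if you like.

A few habits will keep the new tube working well:

1. Store it at −20 °C in the dark, or as the sheet specifies. If it's in methanol, cap it tightly, because evaporation gradually concentrates the stock. If it's in DMSO, make small aliquots to limit thawing and moisture uptake.
2. Let it warm up and give it a quick spin before opening, so you don't lose any in the cap. Make the working dilution fresh on the day.
3. Write the date and solvent on the tube, and note the lot number and when you switched over.

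If you later want to measure actin intensity as well, stain all the samples you're comparing together from one stock. For outlines, images from the two tubes can go straight into the same analysis.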